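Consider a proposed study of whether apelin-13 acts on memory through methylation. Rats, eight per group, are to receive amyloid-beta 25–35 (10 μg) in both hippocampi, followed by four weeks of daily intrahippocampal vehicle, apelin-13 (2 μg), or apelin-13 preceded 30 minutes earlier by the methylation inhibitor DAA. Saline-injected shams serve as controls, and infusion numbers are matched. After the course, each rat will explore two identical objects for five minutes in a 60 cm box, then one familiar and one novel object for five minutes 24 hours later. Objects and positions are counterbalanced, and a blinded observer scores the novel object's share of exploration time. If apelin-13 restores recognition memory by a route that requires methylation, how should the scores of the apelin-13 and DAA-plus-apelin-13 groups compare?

Let's start with what object recognition assumes. It was developed in healthy rats that explore willingly, can tell objects apart and prefer novelty. Ours will have had amyloid and a month of hippocampal infusions, so we need to ask whether they keep those properties.

Could apelin-13 or DAA change exploration regardless of memory? Either might shift activity or anxiety, but our score is a share of exploration time, so a rat that explores both objects a third less gets the same score. Counterbalancing handles preferences for an object or a side. To mislead us, a drug would have to reverse novelty preference or suppress exploration so much that the rat barely learns the objects. With local dosing and testing after the course, neither seems likely, and exploration times from the first session would reveal poor sampling.

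We also need tissue that can still support the memory. Repeated infusions cause some damage, and object recognition relies heavily on perirhinal cortex. However, the hippocampus contributes at a 24-hour delay, infusion numbers are matched, and the shams will show whether the task survives the procedure.

Finally, DAA inhibits methylation broadly and might impair memory by itself. That would push the combined group in the same direction as a true block, so it leaves our prediction intact. We would need DAA-only groups, including shams, to argue backwards from the result to a specific mechanism.

If apelin-13 works through methylation, we expect the apelin-13 group to score clearly higher than the DAA-plus-apelin-13 group. As rough estimates, apelin-13 rats should spend 60 to 70% of their exploration time on the novel object, close to shams. DAA-pretreated rats should fall back towards the 50% chance level, close to the amyloid-plus-vehicle group, or land in between if inhibition is incomplete.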